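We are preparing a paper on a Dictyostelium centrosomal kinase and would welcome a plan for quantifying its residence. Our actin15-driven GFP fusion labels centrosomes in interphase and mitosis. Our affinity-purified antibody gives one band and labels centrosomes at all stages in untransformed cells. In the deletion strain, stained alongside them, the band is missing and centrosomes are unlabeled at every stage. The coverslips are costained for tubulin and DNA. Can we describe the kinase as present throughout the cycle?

A hasty verdict would dismiss your constant signal as an artifact and send you off to build another strain. That worry applies when the only evidence is an overexpressed fusion and an antibody judged by its blot. Excess protein can prolong residence, and an antibody might recognize a permanent component of similar size, so the two can agree misleadingly.

Your deletion strain loses centrosomal staining at every stage. A cross-reacting resident would still be there in those cells. The staining in untransformed cells therefore reports the kinase at its native level, and you can quantify it in the usual way.

1. Image parent and deletion coverslips from the same staining session with identical settings. Collect stacks covering the whole centrosome and avoid saturation.
2. Assign stages using tubulin and DNA before looking at the kinase channel. Include interphase, early mitosis, metaphase, anaphase and cytokinesis. Mitotic cells are uncommon, so search for them deliberately.
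3. Locate each centrosome or spindle pole in the tubulin channel. Measure summed kinase intensity in a region of fixed size, then subtract the nearby cytoplasmic mean multiplied by the number of pixels in that region.
4. Measure deletion cells in the same way to define background, and set your threshold for a positive centrosome from those values.
5. Repeat with independent cultures. For each stage, report the positive fraction, mean intensity, standard deviation and number of cells.
6. Show parent and deletion images together with the same display range. Include the GFP fusion as a supporting observation and state which promoter drives it.

If the counts bear out what you have seen, write that the endogenous kinase is detected at the centrosome at all stages examined. Rest that statement on the genetically validated staining. You do not need a new tagged line to make it.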